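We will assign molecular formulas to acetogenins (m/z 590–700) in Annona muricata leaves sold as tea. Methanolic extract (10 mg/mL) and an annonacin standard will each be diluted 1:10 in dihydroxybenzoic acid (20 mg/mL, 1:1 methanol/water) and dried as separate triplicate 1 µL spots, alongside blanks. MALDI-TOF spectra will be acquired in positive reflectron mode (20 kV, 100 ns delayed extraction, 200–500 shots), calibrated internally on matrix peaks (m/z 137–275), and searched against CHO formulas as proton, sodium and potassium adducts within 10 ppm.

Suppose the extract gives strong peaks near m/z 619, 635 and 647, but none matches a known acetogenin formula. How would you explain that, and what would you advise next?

Let's start with what we measure, which is flight time. We calibrate at m/z 137–275 and extrapolate beyond 600, where 10 ppm is only 0.006 Da. Delayed extraction makes the calibration imperfectly linear, and intense matrix peaks can saturate and shift. Errors of roughly tens of ppm or more are plausible, enough to reject every correct formula.

What if acetogenins were absent? Leaf lipids, pigments or matrix clusters could occupy this region, although clusters should also appear in our blanks. But our pattern fits acetogenins well: sodiated C35H64O7, including annonacin, is 619.454, sodiated C35H64O8 is 635.449, and sodiated C37H68O7 is 647.486. Potassiated annonacin, at 635.428, could merge with the middle peak and shift it, but that cannot explain all three failures.

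So we most likely have ordinary acetogenins on an inaccurate mass scale, with no grounds to claim absence or novelty. We should first check whether our annonacin standard also misses 619.454 under the same calibration. Then we reacquire with calibrants bracketing m/z 590–700, such as polyethylene glycol, mixed into the sample spots, because a separate spot's correction may not transfer. If we still cannot reach 10 ppm, or need to separate the 635 pair, we use high-resolution LC-MS/MS.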